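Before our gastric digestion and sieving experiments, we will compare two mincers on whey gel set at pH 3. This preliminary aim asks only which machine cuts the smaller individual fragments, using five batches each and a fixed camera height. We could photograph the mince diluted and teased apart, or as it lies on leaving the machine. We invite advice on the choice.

Review: Separating a sticky material before sizing it can mislead, because the preparation erases any groups that had formed. That matters when the picture must predict how those groups behave. Minced pH 3 whey gel probably stays clumped during gentle tumbling, so dispersed images can overpredict its passage through a sieve.

Your mince may well clump too, but this aim concerns the individual fragments. Two pieces that stick together after cutting were still cut to the same size, so their sticking cannot change which machine cuts finer.

Take the first option. Dilute and separate both minces identically, photograph them with a scale, and calculate each fragment's equivalent diameter as 2√(area/π). Compare the machines across the five batches, using the dispersed images alone.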